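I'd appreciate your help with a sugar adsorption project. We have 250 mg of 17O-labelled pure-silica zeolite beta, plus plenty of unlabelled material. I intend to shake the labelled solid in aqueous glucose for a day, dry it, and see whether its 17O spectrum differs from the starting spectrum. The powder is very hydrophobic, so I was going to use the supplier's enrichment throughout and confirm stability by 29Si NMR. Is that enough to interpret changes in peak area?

It isn't, because a smaller peak could mean less 17O. Hydrophobic pure-silica AFI, CHA, FER and MFI all exchange framework oxygen with room-temperature liquid water, and CHA loses its label to ordinary water. Whether beta does likewise isn't established, so don't assume it is exempt. Your 29Si spectrum reports defects and cannot confirm isotope content.

Work out the adsorption conditions with unlabelled beta, and try keeping the labelled stock dry meanwhile. Then split a small labelled portion. Shake half for a day in ordinary water, following your procedure but omitting glucose so that you see the water's own effect. Leave the other half dry. Dry both identically, record short-flip-angle 17O magic-angle-spinning spectra, and compare intensity per unit mass. A decrease beyond measurement scatter is lost label.

For the glucose-treated samples, remeasure the enrichment of the dried solid against a known standard, allowing for the mass of adsorbed sugar. Base your interpretation on those values in place of the supplier's.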